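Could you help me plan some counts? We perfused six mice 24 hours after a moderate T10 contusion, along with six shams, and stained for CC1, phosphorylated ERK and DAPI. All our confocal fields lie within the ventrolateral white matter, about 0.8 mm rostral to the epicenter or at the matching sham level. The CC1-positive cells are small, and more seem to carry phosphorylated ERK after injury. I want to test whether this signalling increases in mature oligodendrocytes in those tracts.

You can use CC1 to identify these cells in the usual way. It becomes doubtful in grey matter near an acute contusion, where neurons can acquire the label and pass for oligodendrocytes. Your fields are all in white matter, where CC1 remains usable after injury, so your existing stain answers the question.

1. Code the images so that the scorer does not know the groups, and confirm that acquisition settings match.
2. Mark each CC1-positive cell body containing a DAPI-stained nucleus, with the phosphorylated ERK channel hidden.
3. Reveal that channel and apply one positivity threshold throughout. Step through the optical sections to confirm that the signal lies within the marked cell.
4. For each mouse, divide the double-positive count by the total CC1-positive count. Record CC1-positive cell density too, since cell loss can shift a percentage.
5. Compare the six injured values with the six sham values, and give the difference with its confidence interval.

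If the increase holds, report that a greater proportion of mature oligodendrocytes in ventrolateral white matter contain phosphorylated ERK at 24 hours.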